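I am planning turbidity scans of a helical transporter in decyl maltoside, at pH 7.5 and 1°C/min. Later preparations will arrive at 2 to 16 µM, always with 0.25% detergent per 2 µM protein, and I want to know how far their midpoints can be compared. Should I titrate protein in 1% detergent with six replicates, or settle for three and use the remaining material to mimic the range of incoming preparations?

Your first design varies one ingredient in order to predict samples in which two will vary together. That can fail whenever the second ingredient has an effect of its own. If it opposes the first strongly enough, even the sign of the prediction is wrong, and replication will not reveal the error.

The protein titration will probably show earlier aggregation at higher concentration. But your concentrated preparations also carry more detergent. For a β-barrel in LDAO, that can reverse the trend, perhaps because additional micelles keep unfolding proteins apart even when micelles are already plentiful. If your transporter behaves similarly, you would adjust its midpoints upward in the very samples that already read high. That is only a suspicion for a helical protein, which extra detergent might instead destabilise.

Take the second design, since neither a constant ratio nor a protein titration establishes that the scans are comparable. Run about 2 to 10 µM protein at 1% detergent. Alongside it, run 2, 4, 8 and 16 µM at 0.25%, 0.5%, 1% and 2%. Examine folding and oligomers before heating, use detergent-matched blanks, and plot the two sets of midpoints separately. Pick a low concentration with good folding, a complete transition and linear trends, and bring every later preparation to that same protein and detergent concentration.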